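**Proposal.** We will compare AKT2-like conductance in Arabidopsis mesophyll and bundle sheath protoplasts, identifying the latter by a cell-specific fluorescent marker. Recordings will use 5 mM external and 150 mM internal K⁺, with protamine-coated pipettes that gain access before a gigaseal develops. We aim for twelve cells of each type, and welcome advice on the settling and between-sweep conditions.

**Review.** Many readers would query cell identity, but the marker answers that. What remains open is how the samples wait to be measured. A waiting condition that destroys some of them both reduces yield and may leave an unrepresentative set of survivors.

The natural choice here would be a hold near the K⁺ equilibrium potential. Yet leaf protoplasts entered without a gigaseal often respond to sustained negative voltage with mounting inward current, ending in loss of the cell. You might finish by comparing only the hardiest of each type. The evidence is a single laboratory's experience, with no known mechanism or voltage threshold.

Please specify a 0 mV command before contact, throughout settling, and for 20–30 seconds between sweeps. Allow about ten minutes for the current to decline to a plateau, then test input resistance and access with small steps. Brief negative test pulses are acceptable. Because roughly 65–90% of the conductance can be active at this hold, replace leak subtraction with a fitted background term, using positive steps to close the channels.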